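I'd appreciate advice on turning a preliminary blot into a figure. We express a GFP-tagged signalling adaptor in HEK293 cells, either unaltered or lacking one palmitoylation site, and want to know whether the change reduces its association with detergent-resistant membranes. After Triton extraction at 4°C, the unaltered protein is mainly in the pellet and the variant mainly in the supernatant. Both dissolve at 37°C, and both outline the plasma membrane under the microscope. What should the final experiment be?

The conventional cold and warm comparison has one weakness for questions like yours: two proteins can both pellet at 4°C and both dissolve at 37°C despite very different strengths of association. When that happens, you need an intermediate temperature, usually tried first at 20°C. Your variant, though, is already released in the cold while the unaltered protein stays behind. Nothing is masking the difference, so replicate the design you have.

1. Grow at least three independent cultures per construct, with cells expressing cytosolic GFP in parallel. Harvest during active growth, wash, and split each between 4°C and 37°C.
2. Bring 1% Triton X-100 in PBS to each temperature beforehand. Lyse the cells in 150 µL at 10⁷ cells/mL for exactly 10 minutes.
3. Centrifuge for 5 minutes at 1,000 × g. Move the liquid to a fresh tube, and disperse the pellet in 150 µL of the same buffer.
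4. Centrifuge the liquid for 10 minutes at 17,000 × g, keeping it at the temperature of lysis. Retain the cleared portion as your soluble sample.
5. Mix 50 µL of 4× sample buffer into every fraction, heat for 5 minutes at 95°C, and run 35 µL per lane for a western.
6. Measure unsaturated bands, remove background, and express each culture as pellet signal over soluble signal. Test the 4°C values between constructs with Welch's t-test.

Show the warm samples in the figure, since their solubility argues against aggregation or binding to the cytoskeleton. Show free GFP too. It belongs in the supernatant, and finding it elsewhere means you should revisit lysis and pipetting.

If the replicates agree, report that losing the site reduces detergent resistance. Include your images to show that the variant still reaches the membrane, and be cautious about extending the result to rafts in live cells.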